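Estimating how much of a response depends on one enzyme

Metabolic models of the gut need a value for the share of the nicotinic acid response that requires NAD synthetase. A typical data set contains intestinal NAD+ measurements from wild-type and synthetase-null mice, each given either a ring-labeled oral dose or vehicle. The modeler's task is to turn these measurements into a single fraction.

Build the fraction from absolute total NAD+, labeled plus unlabeled. For each genotype, take Δ = dosed mean − vehicle mean, then calculate dependence = 1 − Δknockout/Δwild-type.

Using labeled NAD+ can suggest complete dependence even when the knockout responds well. BST1 can move the ribose of nicotinic acid riboside onto endogenous nicotinamide, so the dose generates NAD+ while its label stays behind. Check whether the knockout's unlabeled gain matches its total gain, as this route predicts.

The fraction applies only to the tissue, dose and time sampled, and does not measure pathway shares in normal animals.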